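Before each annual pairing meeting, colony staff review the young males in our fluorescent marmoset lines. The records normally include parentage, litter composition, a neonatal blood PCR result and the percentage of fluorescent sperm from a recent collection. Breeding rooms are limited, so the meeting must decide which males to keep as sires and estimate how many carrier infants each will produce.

1. List males with transgenic or untested littermates as unconfirmed, because blood stem cells pass between fetuses.
2. Never select on sperm fluorescence, because a non-carrier can show a substantial signal. How commonly this happens is unknown, and no cutoff exists.
3. Freeze and thaw cultured skin fibroblasts, then allow at least five days of regrowth before transgene and host-gene PCR. This depletes siblings' blood cells.
4. Confirm that treated cultures from females with male littermates lack SRY, since its presence reveals leftover male cells.
5. Amplify sperm DNA alongside positive and negative controls, because transmission depends on DNA. Require positive sperm and fibroblasts for selection, and expect no transmission when both are negative. Purify sperm and retest unclear cases, as semen can include immune cells.
6. Forecast confirmed males' transmission as 1 − 0.5^n, since each of n inherited, unlinked, hemizygous insertions segregates independently. Test-breed mosaic founders, whose germlines vary.
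7. Verify forecasts using infants' depleted fibroblasts, because they shared blood too.
8. Measure expression in the target tissue, because carriers can silence the reporter.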